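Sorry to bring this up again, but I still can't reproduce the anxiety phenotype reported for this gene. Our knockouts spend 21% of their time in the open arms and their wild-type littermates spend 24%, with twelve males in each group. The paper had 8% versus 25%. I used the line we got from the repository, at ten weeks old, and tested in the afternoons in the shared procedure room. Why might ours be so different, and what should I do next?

My best bet is a difference in testing conditions or genetic background. Your wild types match the paper, so the maze is probably fine, and twelve per group should usually reveal an effect that large.

- The phenotype may depend on stress. Lighting, handling, housing and earlier tests can all affect knockouts selectively. Ask the authors for those details, including lux on the open arms and time in the light cycle, and match them in a quiet room.
- The background or allele may differ. Repositories often backcross lines, which can remove modifiers or linked 129 DNA. Compare allele IDs, run a strain SNP panel and request the authors' stock if it differs.
- The original effect may be overstated, especially if groups were small or controls weren't littermates.
- Your mice may retain some protein, particularly if the allele is a gene trap, since splicing around the cassette can preserve some function. Regenotype the tested animals and check brain tissue by western blot with a validated antibody. For a trap, also test for correctly spliced transcript, and switch to a verified deletion if it leaks.

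Start with the email and the allele checks, which take only days. Meanwhile, rescore any videos using the paper's definition of arm entry, and check closed-arm entries for activity differences.

Then run one fresh cohort of 15 to 20 per genotype, blinded, adding a light-dark box a few days later. Don't reuse these males, because maze experience itself reduces open-arm time. If that cohort is also negative, I'd stop and report the non-replication with this allele.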